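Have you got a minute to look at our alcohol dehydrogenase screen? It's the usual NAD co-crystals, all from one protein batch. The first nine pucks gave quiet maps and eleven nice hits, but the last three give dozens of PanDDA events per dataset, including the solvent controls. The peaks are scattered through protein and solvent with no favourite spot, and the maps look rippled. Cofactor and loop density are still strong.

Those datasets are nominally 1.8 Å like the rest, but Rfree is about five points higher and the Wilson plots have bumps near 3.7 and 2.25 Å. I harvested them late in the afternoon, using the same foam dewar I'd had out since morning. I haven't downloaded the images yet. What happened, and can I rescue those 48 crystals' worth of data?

That's almost certainly ice, probably from frost collecting in the dewar. Both bumps match ice rings, and corrupted reflections spread ripples throughout a map. Most of your data should be recoverable.

1. Download the images and look for rings near 3.9, 3.7, 3.4, 2.25 and 1.9 Å. AUSPEX can check the intensities meanwhile.
2. Reprocess in DIALS or XDS, excluding the affected shells narrowly and accepting some lost completeness.
3. Check that the Wilson plots and Rfree recover, then rerun PanDDA with only the first nine pucks defining the ground state. Missing shells can also cause ripples, so inspect hits carefully.
4. For stubborn cases, rinse any surviving crystals with clean liquid nitrogen and recollect, or repeat the soaks.

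Next time, keep the dewar covered and swap to a dry one with fresh nitrogen every hour or two.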